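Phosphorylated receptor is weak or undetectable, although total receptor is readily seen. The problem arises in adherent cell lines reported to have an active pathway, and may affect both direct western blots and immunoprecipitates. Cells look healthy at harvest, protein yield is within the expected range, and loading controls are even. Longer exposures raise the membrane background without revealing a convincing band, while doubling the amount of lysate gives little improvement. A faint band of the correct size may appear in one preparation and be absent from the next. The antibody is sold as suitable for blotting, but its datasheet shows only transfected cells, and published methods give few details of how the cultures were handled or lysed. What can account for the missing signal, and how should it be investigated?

The likeliest causes are phosphate loss during harvest and low basal activation, especially if refeeding or washing removes secreted ligand. Serum starvation can also lower ligand production, though only in some lines.

To separate them, compare undisturbed cultures with cells given ligand for five to ten minutes or fresh pervanadate (100 µM, ten minutes). Lyse each both in the usual buffer and directly in hot SDS buffer.

Signal only in SDS implicates lysis, so work quickly on ice with fresh activated orthovanadate (1 mM) and phosphatase inhibitor cocktail. Signal only after stimulation indicates low basal activity, so let denser cultures condition a small volume for 24 to 48 hours. If cultures were starved, compare their ligand and phosphorylation levels with cells kept in 10% serum.

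Nothing even with pervanadate points to detection, assuming a tyrosine site. Block with BSA in TBST, change antibody, or immunoprecipitate total receptor and blot for phosphotyrosine.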